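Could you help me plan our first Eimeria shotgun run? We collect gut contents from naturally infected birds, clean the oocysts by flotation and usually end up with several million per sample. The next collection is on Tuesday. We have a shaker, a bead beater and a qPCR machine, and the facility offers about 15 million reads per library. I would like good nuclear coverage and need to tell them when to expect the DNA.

Most people would extract on Tuesday, or as soon as sporulation ends. Either can give plenty of DNA and almost no parasite reads. Book the facility for about five weeks after collection instead. That wait can multiply nuclear coverage by tens, probably because leftover host and bacterial DNA breaks down.

On Tuesday, put the cleaned oocysts in 2% potassium dichromate and shake them at about 21°C. Look for roughly 90% sporulation on Friday, then leave them shaking, because most of the benefit is still ahead. Keep them out of the freezer. Organellar DNA will remain a small share of the parasite total.

Five weeks is a thinly supported guide, so extract a small aliquot weekly and measure parasite nuclear copies per nanogram by qPCR. When that plateaus, wash out the dichromate, bleach if you wish, and extract using 0.5 mm glass beads, starting with three 30-second bursts.

Distrust yields far above 0.5 µg per million oocysts. Expect roughly 9× from your allocation unless a shallow pilot says otherwise, and afterwards check what mapped and classify what did not.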